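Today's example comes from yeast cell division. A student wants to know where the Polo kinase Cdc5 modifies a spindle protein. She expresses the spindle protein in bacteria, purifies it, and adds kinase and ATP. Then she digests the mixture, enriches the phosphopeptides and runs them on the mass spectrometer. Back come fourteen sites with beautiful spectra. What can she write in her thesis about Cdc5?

So far, she can write only that fourteen sites were detected. Leave the kinase out, and a bacterial product may still give phosphosites, perhaps half as many. They flicker in and out between runs, so one clean control proves little. She needs three or more tubes of substrate plus ATP, and three with kinase too, all from one batch and all given the same digestion, enrichment and measurement. Cdc5 earns a site only when its signal repeatedly exceeds the controls. Not every laboratory sees this background, which is why you measure it in your own preparation.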